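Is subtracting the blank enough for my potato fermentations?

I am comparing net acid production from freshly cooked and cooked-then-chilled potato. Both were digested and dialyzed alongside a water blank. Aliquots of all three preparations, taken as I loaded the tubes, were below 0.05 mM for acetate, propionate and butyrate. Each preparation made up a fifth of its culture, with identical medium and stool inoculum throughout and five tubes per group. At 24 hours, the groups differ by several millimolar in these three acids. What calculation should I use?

The acid in a finished culture comes from the medium, the inoculum, the added digest and the balance of microbial production and consumption. Subtracting a blank removes the contributions that all tubes share. It misleads when a food digest brings in extra acid that survived dialysis, because that head start gets counted as fermentation.

Your aliquots settle that question. Each preparation contained less than 0.05 mM of each acid and was diluted fivefold, so it added less than 0.01 mM. The other ingredients were identical. Any starting gap from the digests is hundreds of times smaller than your effects, so ordinary endpoint subtraction is right.

1. Convert the 24-hour readings to culture concentrations, allowing for any dilution during sample preparation.
2. For each acid, find the mean and standard deviation of the five tubes in each group.
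3. Calculate each potato's effect as its mean concentration minus the blank's mean concentration.
4. Calculate the standard error of that difference as √(s₁²/5 + s₂²/5), where s₁ and s₂ are the two groups' standard deviations. Use a Welch t interval to express the uncertainty.
5. Compare chilled with fresh potato by subtracting one potato mean directly from the other, with the same error formula. The shared blank cancels in this comparison, so its variance should not be added.
6. Report the endpoint concentrations, differences and intervals. Include the digest assays and the fivefold dilution in your methods so that readers can see why the groups were comparable at the outset.

Label the results as net production relative to the blank over 24 hours. The word "net" matters because some acid is consumed along the way, as when gut bacteria use acetate while making butyrate. Your intervals describe variation among tubes with this inoculum, so keep the conclusion to that inoculum. You already have all the measurements this calculation needs.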